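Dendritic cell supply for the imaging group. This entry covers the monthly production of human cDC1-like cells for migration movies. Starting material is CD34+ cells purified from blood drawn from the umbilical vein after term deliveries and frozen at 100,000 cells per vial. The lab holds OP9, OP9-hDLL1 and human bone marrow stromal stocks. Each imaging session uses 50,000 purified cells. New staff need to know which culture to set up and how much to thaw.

Use the standard two-stage culture, with cytokine expansion followed by OP9/OP9-hDLL1. An alternative is worth adopting when the source is adult blood taken without mobilization, because such progenitors can refuse to grow off feeders and remain sparse on mouse stroma. They are better seeded at once on an irradiated 3:1 mixture of human marrow mesenchymal stromal cells and OP9-hDLL1. Our vials contain cord blood progenitors, so that reason does not apply.

1. Read the source on the vial, thaw it and count viable cells. This count is the denominator for all later yields.
2. Expand the cells without feeders, using the cytokine doses and duration on the cord blood protocol sheet. Cord progenitors proliferate readily at this stage, which makes each vial go further.
3. Recount before transfer. Success varies from one laboratory to another, so verify growth for every new lot.
4. Lay down OP9 with OP9-hDLL1 a day in advance. The stroma needs time to attach, and DLL1 delivers the Notch stimulus favoring cDC1 development.
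5. Add the expanded cells in differentiation medium and refresh it as the sheet specifies. Cytokines become depleted during a long culture.
6. For a new lot, test several harvest days and keep the one giving the most live XCR1+CLEC9A+ cells. Broader gates overstate the supply of this population, and CD141 also stains monocytic cells.
7. Sort that population and log the fraction recovered. Unsorted cultures include other cell types whose movement would confuse the movies.
8. For subsequent batches, divide the cells required by the product of gated yield per thawed progenitor and sorting recovery. Allow 50,000 cells per session and round up to whole vials. Add wells for larger orders, so that culture density stays the same.

Label all output for research use only, because this process is not clinical grade.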